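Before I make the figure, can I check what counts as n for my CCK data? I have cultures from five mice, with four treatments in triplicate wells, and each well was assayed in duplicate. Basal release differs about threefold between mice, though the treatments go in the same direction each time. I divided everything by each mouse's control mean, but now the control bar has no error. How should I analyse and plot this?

Your n is five, because each mouse provides one independent culture. Average the assay duplicates for each well, then the three wells for each treatment, leaving one value per mouse per treatment.

The control has no error because dividing it by itself makes every value exactly 1. That is fine for display, but don't put those values into an ordinary ANOVA or unpaired test, which would treat the control as having no variability.

I'd analyse it this way:

- Take the logarithm of the values from before you divided by control. This suits effects that are proportional to a varying baseline.
- Run a repeated measures one-way ANOVA with mouse as the matching factor, which accounts for the threefold basal differences. In Prism, put one mouse in each row and one treatment in each column, and use the Geisser-Greenhouse correction.
- Use Dunnett's test to compare each treatment with control, or Holm-Šídák for other planned comparisons. If the four conditions are two agents alone and combined plus control, use a two-way repeated measures ANOVA to test the interaction.
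- Back-transform the differences and report them as fold changes with 95% confidence intervals.

If any treatment is missing for a mouse, use a mixed model with mouse as a random effect. Avoid the Wilcoxon signed-rank test here, since five pairs cannot give a two-sided P below 0.0625, however consistent the effect.

For the figure, plot each mouse's values as points joined across treatments, on a log axis with one colour per mouse. Roughly parallel lines will show the consistency despite the different baselines. If you want fold change too, add a panel with the five points per treatment, their geometric mean and confidence interval, and a dashed line at 1 in place of the control bar.

The legend could read: "Each point is the mean of triplicate wells from one mouse (n = 5 mice). Log-transformed data were analysed by repeated measures ANOVA with Dunnett's test."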